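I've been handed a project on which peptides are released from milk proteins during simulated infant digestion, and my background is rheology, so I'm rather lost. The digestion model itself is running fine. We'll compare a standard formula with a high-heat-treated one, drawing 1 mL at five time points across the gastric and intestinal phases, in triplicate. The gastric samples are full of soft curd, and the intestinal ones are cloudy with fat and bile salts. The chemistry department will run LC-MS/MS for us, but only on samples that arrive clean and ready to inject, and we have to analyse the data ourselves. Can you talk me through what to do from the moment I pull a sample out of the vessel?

Stop digestion immediately. Add pepstatin A to gastric samples (about 10 µM) and Pefabloc to intestinal ones (5 mM), then snap-freeze. Sample with a cut tip while stirring so the curd is representative, and include undigested formulas and an enzyme-only blank.

Thaw cold, spin at 14,000 g for 20 minutes at 4 °C and collect the liquid beneath the fat. Pass it through a rinsed 10 kDa filter, acidify to 1% formic acid and spin again, which removes some bile acids. Desalt on C18 cartridges, elute with 50% acetonitrile and dry. Have chemistry trial one intestinal sample, adding cation exchange cleanup if bile persists.

Search in FragPipe against milk proteins and your enzymes, using nonspecific cleavage and allowing phosphorylation, oxidation and lysine lactosylation. Without that last one, heated peptides can falsely appear to vanish.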